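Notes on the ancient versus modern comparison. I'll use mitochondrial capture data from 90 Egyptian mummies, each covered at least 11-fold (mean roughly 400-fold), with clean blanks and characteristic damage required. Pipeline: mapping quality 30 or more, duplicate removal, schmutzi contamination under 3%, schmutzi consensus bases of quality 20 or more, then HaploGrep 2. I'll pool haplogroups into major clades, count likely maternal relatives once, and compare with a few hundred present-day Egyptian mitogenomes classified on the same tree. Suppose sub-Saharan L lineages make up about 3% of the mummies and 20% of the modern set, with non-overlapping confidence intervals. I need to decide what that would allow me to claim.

The contrast amounts to about 3 L carriers among 90 mummies, where the modern frequency would predict 18. An artefact would therefore have to conceal about 15 L lineages to erase it.

One candidate is the consensus threshold, which might admit damaged or contaminant bases. Quality 20 nominally permits a 1% error probability, but that is a floor, and most calls at these depths will be far better. Even at 11-fold coverage, 3% contamination contributes about 0.3 reads per site against nearly 11 endogenous reads. At 400-fold, it contributes about 12 against 388. Deamination is concentrated at read ends and is modelled by schmutzi. A few poorly covered sites might change with the filter and alter a fine subclade, but separating L lineages from M and N derivatives rests on several positions, supported by downstream variants. Scattered errors would hardly move one sample across that boundary, let alone 15. Capture or mapping bias is similarly too weak, since L genomes differ from the reference by only about 0.5% or less.

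Representativeness is the more meaningful limit. Mummified people from particular cemeteries need not reflect every region or social class, and modern frequencies can vary geographically. Counting relatives once reduces family clustering, but the claim still applies to the populations sampled.

The result would support saying that sub-Saharan L maternal lineages were substantially rarer in the sampled ancient population than in the present-day Egyptian sample, by about 17 percentage points. The ratio is much less precise, because it rests on about three ancient carriers. The difference is very unlikely to depend on the quality filter and is consistent with later gene flow from the south. It would not by itself establish the timing or route of that flow, genome-wide ancestry proportions, or the composition of all ancient Egypt.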